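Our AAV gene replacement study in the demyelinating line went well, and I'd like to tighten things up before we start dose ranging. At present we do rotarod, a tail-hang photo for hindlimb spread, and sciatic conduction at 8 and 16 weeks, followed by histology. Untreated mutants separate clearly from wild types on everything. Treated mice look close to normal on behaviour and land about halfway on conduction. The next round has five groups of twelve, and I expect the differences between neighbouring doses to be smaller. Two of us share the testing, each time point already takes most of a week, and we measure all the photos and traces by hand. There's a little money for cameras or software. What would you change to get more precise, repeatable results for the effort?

I'd spend the money on replacing the tail-hang photo with video and automated measurement, and make conduction velocity your primary endpoint. Your current behavioural tests are already near their ceiling in treated mice, so conduction has the most room to separate the higher doses.

- Standardise conduction first. Velocity shifts by roughly 2 m/s per degree, so use a feedback heating pad and record limb temperature. Fix the electrode positions and leg extension, stimulate supramaximally and measure distance with callipers, since 1 mm in 20 is a 5% error.
- Script the trace measurements. Export the raw waveforms, extract latency and amplitude with one fixed rule, and review the marked traces blind.
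- Film hindlimb spread, because one photo samples an arbitrary moment. Use a fixed camera at 60 frames per second, facing the belly, with steady lighting and a scale at paw depth. Track the paws and tail base with DeepLabCut or SLEAP. Both are free, and about 200 labelled frames is a reasonable start.
- Pilot a longer hang. Mildly neuropathic mice can stay spread for a minute or two before gradually closing, and partly rescued mice might too. With ethical approval, film six continuous minutes on a fixed support, stopping for distress, and measure the angle between the hindlimbs at 1 to 2 and 4 to 5 minutes. That costs six hours per time point, so keep it only if the late angle separates treated mice from wild types. Otherwise, record three 10-second hangs and average the median spread from each.
- Cut rotarod to 16 weeks only, as it probably costs the most time for the least information. If you need a harder functional test, replace it with filmed foot slips on a narrow beam.
- Divide the work by test, with one of you doing all the conduction. Randomise doses within litter and sex, code the animals and include every group on each testing day.

Before the study, test about ten mice twice, a few days apart, to check repeatability and agreement with your hand measurements. If tracking proves troublesome, measuring ten evenly spaced frames in Fiji still improves on one photo.

Analyse dose as a trend or curve in a mixed model covering both ages, since twelve per group only detects pairwise differences of about 1.2 standard deviations. Use one vector lot and save nerve for vector genomes and expression, because variable delivery can blur neighbouring doses as much as measurement error does.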